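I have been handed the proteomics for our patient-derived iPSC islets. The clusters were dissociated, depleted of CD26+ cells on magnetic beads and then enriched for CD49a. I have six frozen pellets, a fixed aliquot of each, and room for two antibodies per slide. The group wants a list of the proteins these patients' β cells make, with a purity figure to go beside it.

My two antibodies should be insulin and somatostatin. δ cells can follow β cells through this sort and may make up something like a sixth of the product. With glucagon or SLC18A1 as the partner, they would stay unidentified, and I would credit their proteins to β cells. Labs differ on this carryover, so I need to measure ours. I will score several hundred well-separated cells per preparation, dividing the insulin-only and somatostatin-only counts by all DAPI+ cells. If the second fraction is substantial, I will label the proteome as β-enriched with δ cells.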